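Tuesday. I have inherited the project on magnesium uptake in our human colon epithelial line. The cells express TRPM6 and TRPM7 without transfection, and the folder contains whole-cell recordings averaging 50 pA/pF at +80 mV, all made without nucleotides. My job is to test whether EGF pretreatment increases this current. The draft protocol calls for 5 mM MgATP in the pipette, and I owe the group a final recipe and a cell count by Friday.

Before counting cells, I need to know how much current that recipe will leave. It is tempting to keep 50 pA/pF, since overexpressed TRPM6/TRPM7 is reportedly insensitive to MgATP. But my channels are native, and native TRPM6 buys only about a twofold shift, from an IC50 near 1.5 mM to one near 3.2 mM. A mix of homomers and heteromers might explain the difference, though that is unsettled.

I will start from I = I0 / (1 + ([MgATP]/3.2)^1.8), with MgATP in mM. With my I0 of 50, I get about 45 pA/pF at 1 mM, 35 at 2 mM and just 15 at 5 mM. Those constants belong to mouse trophoblast stem cells, so they are only a first guess for colon. If TRPM6 is scarce here, 5 mM could leave nearer 5 pA/pF.

What is the ATP for? I only need to supply kinases. I am not studying relief from inhibition, which would put me near the IC50, or mimicking cytosol at 2–7 mM. I will try 2 mM and include a positive control for signalling, because the curve says nothing about the pathway's needs.

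Free Mg2+ inhibits separately, with an IC50 around 0.6–0.7 mM, so I must match it across solutions. That will not remove the MgATP effect.

Next comes a pilot alternating 0 and 2 mM. I will read the plateau at +80 mV after about 400 seconds, since external divalents keep the inward current tiny. If the ratio is far from 0.7, I will titrate and fit my own curve.

I also want to see outward rectification and suppression by high internal Mg2+. Inhibition by MgATP would not mean that TRPM6 is missing.

On Friday I can offer a provisional recipe. The cell count must come from the pilot's mean and variance in that solution, because leak and noise weigh more on a smaller current.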